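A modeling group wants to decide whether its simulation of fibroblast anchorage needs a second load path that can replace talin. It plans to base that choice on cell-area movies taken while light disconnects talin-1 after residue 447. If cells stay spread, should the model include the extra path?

Cell area reports on a linkage only when that linkage opens under load. Inferring a second path from unchanged area therefore assumes both opening and loading. PhoCl cannot justify that inference, since it leaves cells spread at this essential site.

It follows that the movies need an effective switch. Join the fluorescently labeled halves through AsLOV2(V416L)-Zdk2, which often produces collapse within tens of seconds. Pulse at 458 nm from about 3.2 mW/cm², exclude light damage with an identically treated light-insensitive control, and confirm release by label separation. Add the replacement path only if released cells withstand mechanical stress.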